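The glow of a bacterial culture can be used to report on a sensor kinase, an enzyme that passes signals along by phosphorylation. Mutants with only a remnant of activity can control that glow perfectly. Their impairment emerges when the purified enzymes are compared early in the reaction, before product levels off.

In worms, a flash of muscle calcium is used to report on transmitter release from nerves. Severely affected mutants can reach a normal peak, probably because their muscles become more excitable, yet they fade early under prolonged stimulation. The mechanisms differ, but in each case an undemanding test awards full marks to a damaged system.

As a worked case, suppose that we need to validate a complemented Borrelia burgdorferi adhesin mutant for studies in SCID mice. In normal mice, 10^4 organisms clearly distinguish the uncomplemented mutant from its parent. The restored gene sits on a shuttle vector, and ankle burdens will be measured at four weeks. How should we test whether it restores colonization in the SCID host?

Here something is to be certified as repaired because it performs normally in lenient surroundings. Wherever partial function yields a complete outcome, such a test also certifies failed repairs. Ankle burden is our glow or calcium peak. At 10^4, even the uncomplemented mutant can match its parent in SCID mice, probably because bacterial numbers plateau. We could approve an ineffective construct, and also infer wrongly that the adhesin matters only against adaptive immunity.

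The discriminating dose must be found afresh in the immunodeficient host. The demand is raised here by giving fewer organisms, rather than by prolonging the test. Pilot parent and uncomplemented mutant at 10^3 and 10^4, and choose a dose at which they separate while the parent infects consistently, well above the detection limit. Then compare all three strains at that dose in about ten fresh mice each. Accept the rescue only if the complemented strain approaches the parent while the mutant remains low.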